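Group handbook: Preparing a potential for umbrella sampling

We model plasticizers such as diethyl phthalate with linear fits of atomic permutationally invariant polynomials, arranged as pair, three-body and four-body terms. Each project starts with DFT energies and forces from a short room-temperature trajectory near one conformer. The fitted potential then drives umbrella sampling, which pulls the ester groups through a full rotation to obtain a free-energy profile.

Most people first subtract the average training energy. Because interactions vanish when atoms separate, this makes loose atoms as stable as the molecule. Test errors improve slightly, but an unsampled rotational barrier can become an energy drop.

1. Calculate each element's isolated-atom energy E0(Z) with its ground spin state and your training settings, so the energies are comparable.
2. Fix the one-body terms there, and fit forces together with E_total − Σ N_Z E0(Z), where N_Z counts atoms of element Z. This step matters most, since it enforces a deep binding well.
3. Disable centering and free intercepts, which would remove that well.
4. Add a many-body inner cutoff and a low-degree pair basis to replace short-range oscillations with repulsion.
5. Penalize rapidly varying basis functions, tuning against validation errors and extended DFT scans, because validation alone misses false dips.
6. Check fresh torsion scans and recompute snapshots from the outer windows with DFT. Direct evidence for this reference choice is limited, and barriers may come out too high.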